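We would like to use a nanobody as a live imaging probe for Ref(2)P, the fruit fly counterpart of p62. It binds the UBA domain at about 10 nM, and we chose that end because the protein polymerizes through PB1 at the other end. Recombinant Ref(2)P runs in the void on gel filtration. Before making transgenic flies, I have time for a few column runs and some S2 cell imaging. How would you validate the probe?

First test whether the probe dismantles what you want to image. A distant epitope is no guarantee, because a UBA nanobody can disrupt p62 oligomers with PB1 intact. That rests on one nanobody, so yours could go either way.

1. Run Ref(2)P alone, a PB1 mutant verified as assembly-defective, and nanobody alone. Use the mutant as your marker, since disordered regions make globular standards misleading.
2. Titrate nanobody into fixed Ref(2)P, reaching an excess over subunits with free nanobody well above 10 nM.
3. Collect from the void through the free nanobody peak. A disrupted complex should elute much later, near the mutant or slightly ahead, so void fractions alone could miss it.
4. Check on gels that any protein lost from the void reappears at full length, and count large particles by negative stain.
5. Count immunostained Ref(2)P puncta in cells with and without probe, each with and without bafilomycin A1. A decrease that survives blockade argues against faster clearance, although ubiquitin competition could also explain it.

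If assembly is lost, choose another probe.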